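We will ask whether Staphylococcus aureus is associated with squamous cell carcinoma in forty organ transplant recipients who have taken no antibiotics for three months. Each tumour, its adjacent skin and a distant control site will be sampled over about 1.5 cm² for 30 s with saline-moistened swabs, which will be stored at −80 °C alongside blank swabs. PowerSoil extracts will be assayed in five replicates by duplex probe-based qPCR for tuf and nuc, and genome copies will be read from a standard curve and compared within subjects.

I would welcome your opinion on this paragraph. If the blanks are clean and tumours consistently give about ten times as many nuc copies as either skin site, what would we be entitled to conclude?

I begin with what the assay detects, which is S. aureus nuc DNA released from a swab, whether the cells were alive or dead. A specific primer and probe set should not respond to human DNA or ordinary skin staphylococci. Clean blanks argue against reagent contamination, which would not consistently favour tumours anyway. Blood and keratin could inhibit PCR, but PowerSoil removes most inhibitors, and any remainder would probably reduce the tumour signal.

What would I see if S. aureus had no particular preference for tumours? A crusted or ulcerated surface may hold and shed more bacteria of all kinds, raising nuc along with everything else. Fixed area and swabbing time limit this without eliminating it. Recovery alone would need to be consistently ten times better than at both control sites, which seems less likely than a real difference in load, although it could contribute. A general increase in colonisation is more plausible, but would still mean more S. aureus on the tumours. Assuming the tuf assay covers the genus, it helps here: a general rise would leave the nuc/tuf ratio unchanged, whereas selective enrichment would increase it.

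I also wonder about direction. Damaged skin exposes fibrinogen and fibronectin, to which S. aureus adheres well, so the tumour could readily have attracted the organism. Pairing controls for each person's carriage and immunosuppression, but cannot establish which came first.

I think the paragraph is sound for its stated question. You could conclude that, in these transplant recipients, S. aureus is associated with squamous cell carcinoma, with about tenfold more of its DNA recovered from tumour surfaces than from matched skin. If nuc/tuf also rises, you could add that it is enriched among staphylococci. You could not conclude that it causes the cancer, is viable, or favours carcinoma over other damaged skin.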